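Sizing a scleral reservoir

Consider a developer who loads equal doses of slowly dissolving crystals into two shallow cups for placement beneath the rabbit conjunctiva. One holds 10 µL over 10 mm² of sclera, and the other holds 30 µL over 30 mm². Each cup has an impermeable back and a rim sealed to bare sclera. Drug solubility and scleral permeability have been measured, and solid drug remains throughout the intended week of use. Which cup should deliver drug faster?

Delivery data from such reservoirs arise as crystals dissolve into the enclosed fluid and the dissolved drug diffuses through the tissue beneath. Provided dissolution keeps pace with removal, the fluid stays near saturation and each square millimeter carries a similar flux.

With a freely injected suspension, reasoning from area alone can mislead. A large bleb can deliver less to the retina than a compact one, perhaps because it also contacts more conjunctival vessels and lymphatics. Here the impermeable back and sealed rim separate the depot from the conjunctiva, so widening the cup opens no such escape route.

The ordinary diffusion calculation therefore applies. Estimate the steady rate as P × A × (C − Ci), where P is scleral permeability, A is the open area, C is the dissolved concentration in the cup and Ci is that at the inner scleral surface. With C near solubility and Ci negligible, the wider cup should pass about three times as much drug per day. The gain will be smaller if dissolution becomes limiting. Confirm delivery by assaying recovered cups, and measure retinal levels separately, since choroidal flow removes drug with either design.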